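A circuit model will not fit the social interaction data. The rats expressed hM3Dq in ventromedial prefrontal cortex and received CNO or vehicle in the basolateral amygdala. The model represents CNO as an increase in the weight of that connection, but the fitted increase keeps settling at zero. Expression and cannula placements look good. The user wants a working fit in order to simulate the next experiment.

**Possible cause.** The model may impose the wrong sign. Despite exciting cell bodies, hM3Dq can depress transmission when stimulated at terminals. At this synapse, about two-thirds of normal strength is a tentative expectation for slices. Evidence is scant and inconsistent between labs, so do not insert that figure as an in vivo constant.

**Check.** Express channelrhodopsin in the projection, with and without hM3Dq. In amygdala slices lacking the source neurons, evoke excitatory currents of about 100 pA at −70 mV in picrotoxin. After five stable minutes, wash in 10 μM CNO and average the final five. Evaluate 100 × (CNO − baseline)/baseline with a two-sided test. A decrease confined to the hM3Dq group indicates receptor-dependent suppression. Neither good histology nor c-Fos staining answers this question.

**Remedy.** Let the weight move in either direction, and use the recordings to guide the refit. Unless transmission increases, stop treating the existing data as the result of pathway activation, because every simulation would inherit that assumption.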